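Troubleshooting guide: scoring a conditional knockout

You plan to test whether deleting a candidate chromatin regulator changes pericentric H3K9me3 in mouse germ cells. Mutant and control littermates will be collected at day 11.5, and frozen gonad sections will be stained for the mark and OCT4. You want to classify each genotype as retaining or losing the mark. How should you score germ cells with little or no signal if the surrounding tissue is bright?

Post-fix sections from both genotypes on the slide for 30 minutes at 37 °C, after removing the embedding medium and before staining. With routine fixation, even normal germ cells of this age appear to lose H3K9me3, although they retain a reduced amount. The bright tissue around them does not rule this out, and a real mutant defect could be hidden by two equally blank results.

Run a neighbouring section with 10 minutes of post-fixation at room temperature, and hold the imaging settings constant. If pericentric signal emerges only under the longer, warmer condition, the blank came from preparation.

Then check spreads, as additional fixation does not restore every target. Dissociate fresh gonads and dry the cells gradually on slides covered with fixative containing Triton X-100. For each genotype, compare mean intensities in the DAPI-dense regions of germ and somatic nuclei. Small, faint DAPI foci are normal in these germ cells and do not demonstrate loss.

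Score the mark as retained wherever either preparation shows it. Reserve "likely lost" for germ cells negative in both despite good somatic staining.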